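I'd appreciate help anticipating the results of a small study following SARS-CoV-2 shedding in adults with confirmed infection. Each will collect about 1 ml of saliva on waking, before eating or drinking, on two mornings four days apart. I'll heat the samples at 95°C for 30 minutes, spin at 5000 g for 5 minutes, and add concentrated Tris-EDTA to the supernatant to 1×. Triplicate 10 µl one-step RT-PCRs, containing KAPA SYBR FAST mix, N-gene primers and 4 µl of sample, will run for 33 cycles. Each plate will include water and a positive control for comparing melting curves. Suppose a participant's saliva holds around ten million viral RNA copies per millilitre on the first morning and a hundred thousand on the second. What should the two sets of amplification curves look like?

Both mornings should give clear amplification, with the second set of curves shifted about six to seven cycles later. As rough estimates, expect the first triplicate to cross threshold around cycles 21 to 24 and the second around 28 to 31. The first should be at or near its plateau by cycle 33, while the second will probably still be climbing.

Ignoring the small dilution from Tris-EDTA, 4 µl of saliva supplies about 40,000 copies on the first morning and 400 on the second. A hundredfold difference corresponds to 6.6 doublings, or about seven cycles at slightly imperfect efficiency. The absolute positions depend on your primers, instrument and threshold, so the spacing is the firmer prediction. Even 400 copies is enough to avoid chance dropouts, and the triplicates should cluster well, with slightly more scatter on the second morning.

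With saliva making up 40% of the reaction, it is natural to wonder whether inhibitors or RNases could erase the weaker signal. That would take roughly a tenfold or greater loss relative to clean RNA. However, the long heating step denatures much of the salivary protein and reduces nuclease activity, the spin removes debris, and collection before breakfast keeps food out. The roughly 0.4 mM EDTA carried into the reaction is well below its magnesium concentration. Residual inhibition and RNA damage might cost a couple of cycles, which the ranges above allow for. Because both samples come from the same person and receive the same treatment, much of that delay should be shared, preserving the gap.

Both sets should show a melting peak at or very near that of the positive control, perhaps smaller for the second morning. The water should stay flat or show only late primer-dimer with a lower melting temperature. You would read this participant as positive on both days, with about a hundredfold fall in salivary viral RNA.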